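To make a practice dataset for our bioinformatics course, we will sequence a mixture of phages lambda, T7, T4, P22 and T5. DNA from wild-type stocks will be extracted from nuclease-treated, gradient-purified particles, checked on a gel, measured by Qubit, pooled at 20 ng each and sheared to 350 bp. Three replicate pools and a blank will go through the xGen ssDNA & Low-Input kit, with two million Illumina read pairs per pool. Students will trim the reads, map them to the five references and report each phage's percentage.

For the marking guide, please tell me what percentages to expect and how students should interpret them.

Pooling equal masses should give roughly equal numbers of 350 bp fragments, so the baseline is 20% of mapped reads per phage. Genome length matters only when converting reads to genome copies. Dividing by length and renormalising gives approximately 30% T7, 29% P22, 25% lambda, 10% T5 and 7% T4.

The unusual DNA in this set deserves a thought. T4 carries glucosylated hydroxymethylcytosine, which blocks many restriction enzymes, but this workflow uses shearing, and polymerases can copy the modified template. Enzymes are only part of the workflow, however. Does any other step assume ordinary bases? The Qubit measurement does, and it sets how much of each stock enters the pool. Nobody could derive the net effect from the structure, and it took experimental measurement to find that T4 tends to read substantially low by this dye while still converting reasonably well in single-stranded ligation libraries. Interference by the modified bases is the likely cause, though it is unproven.

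Taking three as a rough, lightly tested correction gives T4 three parts in seven and every other phage one. The guide should therefore predict a little over 40% T4, allowing about 30 to 55%, and near 14% each for lambda, T7, P22 and T5. Before issuing it, compare absorbance and Qubit concentrations across the stocks, looking for an unusually large ratio in T4.

Students should conclude that reads roughly track the mass really added, and that abundant T4 most probably means its stock concentration was underestimated.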